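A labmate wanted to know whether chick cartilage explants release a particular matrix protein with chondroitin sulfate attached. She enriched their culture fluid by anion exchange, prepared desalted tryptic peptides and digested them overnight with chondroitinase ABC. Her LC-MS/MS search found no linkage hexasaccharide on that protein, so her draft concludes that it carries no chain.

That conclusion is premature. Anion exchange also enriches nucleic acids, which can inhibit chondroitinase and leave mostly octasaccharides that her search would overlook. She should treat fresh desalted material with benzonase (two hours, 37 °C, 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2, 1 mM CaCl2), heat-inactivate and ultrafilter before adding the lyase. Meanwhile, she should search her existing spectra for the hexasaccharide (993.2809 Da) plus zero to four disaccharides (379.1115 Da each), allowing sulfates (79.9568 Da each). The effect is uncertain in explants, so she should compare remnant lengths against an aliquot without nuclease.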